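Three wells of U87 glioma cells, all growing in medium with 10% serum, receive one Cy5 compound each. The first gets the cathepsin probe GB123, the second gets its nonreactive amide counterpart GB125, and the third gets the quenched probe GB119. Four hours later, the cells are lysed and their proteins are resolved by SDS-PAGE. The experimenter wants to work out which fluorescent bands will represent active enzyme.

A band appears wherever unquenched dye travels with protein. Cathepsins acquire dye through the warhead. Serum albumin acquires it without the warhead and retains it during SDS-PAGE, for reasons not established.

It follows that GB123 gives cathepsins plus strong albumin near 66 kDa. Removing the warhead removes only the cathepsins, so GB125 still gives strong albumin. GB119 apparently keeps its quencher on albumin, leaving that band weak.

Surviving the gel thus cannot define activity. Count only bands absent with GB125 and suppressed in an additional, inhibitor-pretreated well. Evidence beyond these probes is lacking, so recheck the amide control with any other dye.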